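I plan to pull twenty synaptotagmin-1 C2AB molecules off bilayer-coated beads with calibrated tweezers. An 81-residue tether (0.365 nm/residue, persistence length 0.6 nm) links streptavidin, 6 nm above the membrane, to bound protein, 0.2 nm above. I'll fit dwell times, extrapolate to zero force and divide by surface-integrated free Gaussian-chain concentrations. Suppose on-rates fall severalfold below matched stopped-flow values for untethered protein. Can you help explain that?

Let's follow the number through. Unbound dwell times give us a rebinding rate under load, extrapolation gives a zero-force rate, and division by an effective concentration gives the bimolecular on-rate. We could lose brief events or extrapolate imperfectly, but a severalfold error would need many missed events or a substantially wrong force dependence, and nothing given points to either.

Now we reach the concentration. Our contour length is 81 × 0.365, or 29.6 nm, so the mean square end-to-end distance is about 2 × 0.6 × 29.6, or 35.5 nm². That gives a variance of 11.8 nm² along the membrane normal. A free Gaussian chain counts every path from anchor to binding position, including those that dip through the bilayer and come back. With the endpoint only 0.2 nm above the surface, those impossible paths could be the majority.

We can remove them by subtracting a mirror-image chain. The surviving fraction is 1 − exp(−2 × 6 × 0.2/11.8), or about 0.18. The wall also removes some unbound conformations, but with the anchor 6 nm up, about 0.92 of those survive. Our corrected concentration is therefore 0.18/0.92, or about 0.20 of the free-chain value. Integrating over the surface doesn't help, because the same factor applies at every lateral position. We should treat fivefold as rough, since 0.2 nm is below the persistence length, and an effective height of 0.6 nm would make it nearer twofold.

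So the likeliest explanation is that we divided by a concentration severalfold too high, making the on-rate severalfold too low without any real slowing of C2AB binding. We should recalculate with an impenetrable wall, ideally checking against a simulated worm-like chain with the protein's bulk included. On-rates should rise roughly two- to fivefold towards the stopped-flow values, off-rates should stay unchanged, and the corrected binding energy should become more favourable by up to about 1.6 kBT.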